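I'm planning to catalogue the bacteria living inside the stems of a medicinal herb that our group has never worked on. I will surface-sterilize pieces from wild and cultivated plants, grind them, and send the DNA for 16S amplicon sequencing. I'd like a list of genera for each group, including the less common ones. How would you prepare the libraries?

Bacterial 16S primers also copy chloroplast and mitochondrial rRNA genes. Even chloroplast-discriminating V5–V7 primers with size selection can leave anywhere from almost no plant reads to over 90%. Sequence about three stem extracts and a blank first, using 799F/1193R and excising the bacterial band.

If plant reads are scarce, keep that protocol. If they abound, add host-matched blocking oligos with 3′ C3 spacers to the first PCR, targeting whichever organelles appear. Labs see different gains, so compare the same extracts blocked and unblocked. Adopt the blockers if bacteria gain share without losing taxa, and otherwise redesign them.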